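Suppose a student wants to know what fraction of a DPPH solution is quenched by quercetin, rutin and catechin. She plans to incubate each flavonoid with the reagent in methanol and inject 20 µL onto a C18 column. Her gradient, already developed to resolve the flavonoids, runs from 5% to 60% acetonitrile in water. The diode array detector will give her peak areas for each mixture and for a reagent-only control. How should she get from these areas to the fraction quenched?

The radical will enter the column in 95% water. Under such conditions the separation converts some of it to DPPH-H, so the detector sees less than the vial contained.

Let C be the starting concentration, D the amount quenched by the flavonoid, and L the loss during the run, treated as fixed. With response factor k, the control area is k(C − L) and the sample area is k(C − D − L). Hence:

Apparent inhibition = 100 × (control area − sample area)/control area = 100D/(C − L).

The true value is 100D/C, so the result is inflated by C/(C − L). Since L can be a few tenths of a millimolar or more, a customary 50–200 µM solution may give no peak at all. She needs C to be much larger than L.

The reduced form reveals when that holds. At low C, conversion dominates and the radical/DPPH-H ratio is small. As C grows, the fixed loss becomes minor beside any DPPH-H that scales with the amount injected, and the ratio flattens. The procedure follows:

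1. Use acid-free eluents to keep the two forms resolved.
2. Inject DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM under the actual conditions.
3. Plot the radical area at 517 nm divided by the earlier DPPH-H area at 330 nm against C.
4. Rule out detector saturation and select C on the plateau, plausibly 2.5 mM.
5. For that value, combine 3 mM DPPH and 3 mM flavonoid at 5:1, incubate for 50 minutes, and inject. Dilute the flavonoid if the remaining radical falls below the calibrated range.
6. Convert areas to concentrations for absolute inhibition, because raw areas can still inflate it by about a tenth.
7. Confirm that mixing with inactive flavone changes neither peak and, if possible, that a less aqueous start gives similar inhibition.

Fixed loss is an approximation, and the suggested concentration comes from a single column. She should locate her own plateau again whenever the column, gradient or injection volume changes.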